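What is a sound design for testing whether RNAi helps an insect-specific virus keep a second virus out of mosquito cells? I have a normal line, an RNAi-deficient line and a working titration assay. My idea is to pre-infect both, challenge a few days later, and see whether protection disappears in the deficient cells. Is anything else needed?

Above all, you need to show that both lines tolerate the first virus equally well. RNAi may be what keeps it harmless. Deficient cells can lose more than half their viability within days, and they then yield so little challenger that they seem superbly protected. Such a result cannot even show that RNAi is unnecessary, because damage could mask the loss of real exclusion.

1. Make the competent line your main model.
2. Run each line with the first virus alone until the planned harvest. Injury may start around day three or four and be severe within a week.
3. Pair microscopy with MTT, which reflects cell number and metabolism. Relative viability is 100 × infected signal / that line's mock signal.
4. Establish persistent infections too, passaging until appearance and growth are normal and titres are steady. Allow 10–30 passages, and be prepared to lose Ago2 knockouts. These cultures also make less virus, so weaker exclusion in them does not isolate the effect of damage.
5. Challenge at equal densities and tabulate log10(challenge-only titre / pre-infected titre) next to viability. Watch for titres near the detection limit. Equal densities and matching challenge-only titres cannot rule out later injury from the first virus.
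6. Include an unrelated challenger. If it falls only in damaged cultures, suspect a nonspecific effect, remembering that healthy cells can exclude unrelated viruses too.
7. In competent cells, compare first viruses with and without sequence shared with the challenger. Any RNAi advantage may be only severalfold to tenfold. It should vanish with an unmatched challenger, and 21-nucleotide RNAs should map to both strands of the shared region.

Interpret the deficient line normally if health is comparable. Otherwise, report probable cytopathic effects and an unresolved role for RNAi. The evidence behind this advice is narrow and correlational, so establish effect sizes in your own cells.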